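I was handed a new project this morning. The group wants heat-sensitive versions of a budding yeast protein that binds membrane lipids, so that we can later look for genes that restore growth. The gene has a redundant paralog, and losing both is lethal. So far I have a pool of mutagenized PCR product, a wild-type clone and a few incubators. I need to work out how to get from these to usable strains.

Most people would compare 26°C with 37°C and go hotter if nothing appeared. That assumes damage grows steadily with heat. Yet without BOI2, some full-length boi1 mutants fail at 35°C and grow at 37°C, possibly because heat raises PI(4,5)P2 and supports a weakened PH domain. I could throw away the very mutants I want, so intermediate plates matter most.

First, I will put the library on a centromeric plasmid, delete both chromosomal genes under cover of a wild-type URA3 plasmid, and remove that cover on 5-FOA at 26°C. The boi1 alleles were recovered this way but not by integration, perhaps because plasmids express slightly more, although integration can work for other genes.

Second, I will measure the shelf temperatures, replicate at 26, 35 and 37°C, add 33°C if there is room, and score after two days.

Third, I will keep anything that grows at 26°C and fails on any warmer plate, even if it recovers on a hotter one. I should plan on ten thousand colonies or more for a handful of alleles.

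Fourth, I will spot serial dilutions beside the parent across the whole range and choose each allele's restrictive temperature from its profile.

Fifth, I will confirm rescue by the wild-type gene, sequence, and rebuild each mutation on the same kind of plasmid. If the same residues keep appearing, randomizing those codons may add a few alleles.

Sixth, I will repeat the profile whenever the construct changes, since an isolated domain can behave differently from the whole protein.

Finally, I will select suppressors at the verified temperature beside an empty-vector control, because an incubator drifting upward could mimic rescue.

This recovery is documented for one gene in one background, so mine may not show it. The extra plates will tell me cheaply, and 37°C stays in the screen.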